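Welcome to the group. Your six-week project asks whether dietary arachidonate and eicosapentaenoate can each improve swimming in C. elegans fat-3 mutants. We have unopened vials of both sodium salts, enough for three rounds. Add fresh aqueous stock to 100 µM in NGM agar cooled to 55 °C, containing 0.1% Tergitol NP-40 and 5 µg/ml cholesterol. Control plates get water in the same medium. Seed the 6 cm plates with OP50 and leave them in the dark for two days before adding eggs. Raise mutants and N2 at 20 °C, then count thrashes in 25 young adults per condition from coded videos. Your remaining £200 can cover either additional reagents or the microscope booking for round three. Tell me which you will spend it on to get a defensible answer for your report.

Extra reagents would be worth more than round three only if the present design could leave us with an answer we cannot interpret, so let's start with dose. Assuming 10 ml of agar, each plate holds 1 µmol of fatty acid, or about 300 µg. If we allow 200 worms a generous 100 ng of total fatty acid each, they contain 20 µg, and making a tenth of that from our supplement takes under 1% of the supply. Delivery matters too, but Tergitol disperses the salts and OP50 incorporates them, so the worms eat them. The controls contain the same detergent and cholesterol, so we need no further vehicle.

That estimate leaves out oxidation, which might tempt us to buy an antioxidant. We don't know the loss rate, but we would have to lose most of the supplement to erase that margin. Unopened vials, fresh stocks, cooled agar and dark storage all argue against that, and these are ordinary feeding conditions. Nor do we need another fatty acid. Worms can convert arachidonate to eicosapentaenoate, which limits what we can say about the active molecule, but our question is only whether feeding each one helps.

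Now consider what round three buys. If thrashing varies between worms by an assumed 20% of the N2 rate, 25 per group gives a standard error on a difference of about 6% of that rate. However, those worms share a plate batch, a lawn and a scoring day, so our real replicates are the rounds. With two, we can barely estimate variation between rounds, and the multiplier for a 95% interval on the paired difference is 12.7. With three, it falls to 4.3. At roughly a week each, all three fit our schedule.

We should book the microscope, and I am confident of that choice whichever way the results fall. Since the vials must last all three rounds, we will keep the opened salts dry, tightly sealed and frozen in the dark.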